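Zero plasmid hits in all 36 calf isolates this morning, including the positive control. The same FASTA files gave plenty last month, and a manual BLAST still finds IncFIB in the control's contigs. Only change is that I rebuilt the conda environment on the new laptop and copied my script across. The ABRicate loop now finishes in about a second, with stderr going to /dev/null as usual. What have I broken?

ABRicate is almost certainly exiting with an error that /dev/null is hiding, since a second is too quick for 36 genomes. My first suspect is a missing or unindexed PlasmidFinder database in the new environment.

Activate the environment and run `abricate --db plasmidfinder control.fasta` on your control without the redirect. The message should tell you which fix you need:

1. If it reports a database or BLAST index problem, run `abricate --setupdb`, then check that `abricate --list` shows plasmidfinder with a few hundred sequences. If it is missing, fetch it with `abricate-get_db --db plasmidfinder --force`.

2. If the command is not found, ABRicate is not installed in the active environment. Check `which abricate` and `conda list abricate`, and make sure the script activates the new environment by its correct name.

3. If it complains about a Perl module, BLAST or any2fasta, the dependencies are broken, and `abricate --check` may identify which. A clean install is usually quickest: `conda create -n abricate_clean -c conda-forge -c bioconda --strict-channel-priority abricate`. On an Apple Silicon laptop, you may need `--platform osx-64` and Rosetta.

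4. If the control works by hand, the fault is in the script. Look for old absolute paths, a stale `--datadir` or a filename pattern that matches nothing. Running it with `bash -x` shows what is really being called.

Once the control gives IncFIB again, rerun all 36 and discard this morning's output, including any resistance or virulence screens from the same environment. Small differences from last month may reflect a different database version, so record its date. If you need results before the installation is fixed, use the PlasmidFinder web server or ABRicate on Galaxy with your usual identity and coverage thresholds.

To stop this failing silently again, send stderr to a log, put `set -euo pipefail` at the top of the script, and make it stop whenever the control has no hits.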